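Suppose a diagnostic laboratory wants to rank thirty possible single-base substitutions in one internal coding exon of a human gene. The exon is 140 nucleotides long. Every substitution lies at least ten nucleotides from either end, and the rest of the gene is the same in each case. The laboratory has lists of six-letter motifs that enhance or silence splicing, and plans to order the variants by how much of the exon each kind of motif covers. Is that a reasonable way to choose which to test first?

It is, and I want you to see why, because counting inside the exon does sometimes fall short. That happens when we try to tell human internal coding exons from pseudo-exons, which are intronic stretches with plausible but apparently unused splice sites. Real exons average more enhancers and fewer silencers, while their neighboring introns show the reverse. For that job, we take the fraction of the exon covered by motifs, De, and the fraction of the flanks covered, Di, and calculate (De − Di) / max(De, Di).

Now look at where our thirty substitutions sit. All are inside one exon, so all have the same flanks. Di is a constant. Hold it fixed in the formula, and you will find that raising De can never lower the score. The introns cannot reverse the order of any two variants.

So the laboratory should proceed as planned. Trim three nucleotides from each end, calculate sense-strand coverage separately for the combined enhancer and silencer lists, ESEcomb and ESScomb, and test first the variants that lose the most enhancer coverage or gain the most silencer coverage.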